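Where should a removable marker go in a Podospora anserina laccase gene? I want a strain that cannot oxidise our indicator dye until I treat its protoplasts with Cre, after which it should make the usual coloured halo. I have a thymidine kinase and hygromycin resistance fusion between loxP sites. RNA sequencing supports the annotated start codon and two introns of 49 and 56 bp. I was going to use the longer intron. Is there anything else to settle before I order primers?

The usual choice is an intron, on the assumption that splicing will discard whatever Cre leaves, but introns this short may not tolerate the remnant. You would be adding at least 34 bp, including inverted repeats that can form a hairpin. Even with donor, branch point and acceptor untouched, halos could come late and stay faint. Poor splicing is the likely reason, though it is unproven.

The main fix is to move the insertion just upstream of the coding sequence. The full cassette can turn the gene off from either place, but the upstream scar can be nearly harmless.

1. Design arms that meet about 7 bp before the start codon and remove no native bases. This separates the promoter from the gene while preserving the start codon's immediate context.
2. Keep both loxP sites in the same direction. Write out the allele after excision, remove unnecessary cloning sequence, and use the orientation that introduces no start codon.
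3. Purify a correctly targeted transformant and verify that its halo is gone.
4. Treat protoplasts with Cre and plate on fluorodeoxyuridine. Try about 60 µg/L final concentration, adjusting for your species. Plate untreated protoplasts too, since some colonies arise without Cre.
5. Run PCR with two flanking primers and one inside the cassette, arranged to give three distinguishable products. You want the wild-type length plus the scar. A plain wild-type band indicates leftover wild-type nuclei, while excised and cassette bands together suggest a mixture of nuclei.
6. Inoculate equal amounts of several verified excisants, wild type and the disrupted parent on dye plates. Record when halos appear and how strong they become, then choose your scoring day and cutoff.

Experience varies between labs and the supporting evidence is narrow. Your gene could be sensitive upstream too, so use step 6 to check before trusting the halos.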